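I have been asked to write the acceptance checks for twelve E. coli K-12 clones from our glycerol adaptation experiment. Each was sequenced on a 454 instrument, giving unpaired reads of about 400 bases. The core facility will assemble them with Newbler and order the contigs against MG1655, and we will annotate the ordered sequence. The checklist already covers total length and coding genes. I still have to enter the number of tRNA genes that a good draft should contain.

The natural first move is to copy the reference's 86, perhaps minus duplicate copies. Either target would fail good drafts. Many tRNA genes sit in tandem arrays or rRNA operons, and repeats longer than a read break contigs. An array that causes a break tends to vanish whole, without leaving one copy of each gene. Most operon tRNAs vanish too, and ordering can discard short leftover contigs.

So I should expect about half. I will enter 46, with a window of 39–53, and note that the figure applies to the ordered sequence from this kind of pipeline. That window has not been validated, so I will process several trusted assemblies identically and recentre it on their median. I will also run our tRNA predictor on MG1655 to separate annotation differences from assembly losses.

Any outlier gets aligned to the reference first. Losses at shared repeat breaks are expected, but a missing isolated tRNA in unique sequence needs investigation. I won't order more coverage to raise the count, because extra reads would be just as short.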